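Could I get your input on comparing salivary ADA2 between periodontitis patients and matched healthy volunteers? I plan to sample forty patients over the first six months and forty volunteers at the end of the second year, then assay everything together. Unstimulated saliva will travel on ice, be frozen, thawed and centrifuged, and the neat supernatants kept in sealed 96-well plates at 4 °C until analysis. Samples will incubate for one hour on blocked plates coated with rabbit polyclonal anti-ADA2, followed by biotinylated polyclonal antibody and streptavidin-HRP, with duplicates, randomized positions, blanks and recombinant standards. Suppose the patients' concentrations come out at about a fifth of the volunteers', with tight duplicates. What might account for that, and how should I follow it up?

Storage loss is the leading explanation, and you couldn't attribute the difference to periodontitis. Patient supernatants would spend 18 to 24 months at 4 °C, while the volunteers' would be nearly fresh. Even at −20 °C I would wonder about that gap. In refrigerated saliva, proteases and surviving microbes remain active and could readily destroy four fifths of the detectable ADA2. Tight duplicates only show precision, and fresh standards cannot reveal the loss.

Recruit both groups concurrently, centrifuge promptly, and store single-use aliquots at −80 °C, assaying batches matched for storage time. Following split samples at 4 °C and −80 °C would test for decay, but wouldn't reliably correct the old measurements.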